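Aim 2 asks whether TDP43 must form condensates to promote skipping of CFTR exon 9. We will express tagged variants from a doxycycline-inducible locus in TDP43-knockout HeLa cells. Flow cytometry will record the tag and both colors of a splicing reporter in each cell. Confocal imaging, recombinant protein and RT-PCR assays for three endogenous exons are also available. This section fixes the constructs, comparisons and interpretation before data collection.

The primary comparison will be wild type against a variant with every phenylalanine in the C-terminal disordered segments changed to serine, retaining the tryptophans, tyrosine and conserved helix. This limited substitution blocks condensation while largely preserving splicing. An all-aromatic variant would confound the test even with the helix spared, because the two flanking tryptophans support skipping although droplets form without them. A tryptophan-only variant will check that separate contribution, whose mechanism is unknown.

We will score condensation at matched nuclear concentrations, then test purified full-length protein with and without RNA, spanning the physiological level of roughly 5 micromolar.

Activity will be calculated per cell as skipping-dependent signal divided by constitutive signal, and plotted against tag intensity. Disordered-domain and RNA-binding deletions will calibrate partial defects. Endogenous exons will be measured in stable lines at near-physiological expression.

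Rescue by a noncondensing variant will count against a requirement, regardless of other variants' failures. Failure alone will be reported as inconclusive. Conclusions will not extend to submicroscopic assemblies, modest efficiency effects or neuronal functions.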